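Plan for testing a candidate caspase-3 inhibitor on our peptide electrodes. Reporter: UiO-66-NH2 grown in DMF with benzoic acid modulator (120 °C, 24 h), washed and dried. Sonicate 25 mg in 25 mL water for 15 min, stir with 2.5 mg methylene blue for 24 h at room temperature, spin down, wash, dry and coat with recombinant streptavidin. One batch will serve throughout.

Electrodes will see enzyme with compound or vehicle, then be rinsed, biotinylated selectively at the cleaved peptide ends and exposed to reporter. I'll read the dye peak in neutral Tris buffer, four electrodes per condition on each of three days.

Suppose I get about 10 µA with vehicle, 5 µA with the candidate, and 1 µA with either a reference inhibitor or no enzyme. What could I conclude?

The current comes from dye carried by the framework, so it is natural to ask whether sonication and a day of loading leave the particles intact. UiO-66-NH2 has strong zirconium–carboxylate bonds and tolerates water at room temperature well. Methylene blue loads by adsorption, and this step involves neither strong base nor phosphate to attack the framework. Appreciable damage is unlikely.

Even some change in shape or dye capacity would affect every condition alike, because one batch serves throughout. It could alter the overall sensitivity, but could not selectively lower the candidate's signal. The tenfold separation between vehicle and no enzyme also demonstrates that the reporter works, so particle damage does not explain this result.

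Cleavage creates the ends that are biotinylated and capture reporter, meaning that less current indicates less cleavage. The no-enzyme reading sets the background at 1 µA, and the reference inhibitor reaching that floor confirms that the remaining signal depends on enzyme activity. Rinsing removes free compound before labelling and measurement.

After background subtraction, vehicle gives 9 µA and the candidate gives 4 µA. The candidate therefore leaves about 44% of the enzyme-dependent signal, a reduction of about 56%. Calculate this separately for each day from the means of its four electrodes per condition, then report the mean and spread of the three daily values. The percentage equals inhibition of cleavage to the extent that current is proportional to cleaved peptide.

Provided the days agree, the conclusion is that the candidate partially inhibits caspase-3 at the tested concentration, cutting the assay response by a little over half, whereas the reference inhibits essentially completely. A concentration series would then give its IC50.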